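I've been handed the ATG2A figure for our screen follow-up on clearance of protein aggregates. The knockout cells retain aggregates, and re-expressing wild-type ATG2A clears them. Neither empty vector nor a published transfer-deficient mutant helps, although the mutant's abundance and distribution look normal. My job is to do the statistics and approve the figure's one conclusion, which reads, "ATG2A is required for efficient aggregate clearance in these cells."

What does that sentence need from the data? The mutant makes me pause, because a construct labelled transfer-deficient may also be poor at tethering membranes, even when it is abundant and in the right place. That matters when someone uses its failure to argue that lipid transfer itself is the required activity.

Our sentence says only that the protein is required. It rests on the knockout causing the defect and the wild type reversing it, and it holds whichever activity of ATG2A does the work. I therefore have no need for a tethering assay or a tethering caveat.

I'll analyse this as an ordinary rescue. I'll summarise aggregate burden per cell within each independent experiment and use those experiments as my replicates. Then I'll compare knockout with parental cells, and wild-type rescue with empty vector, giving effect sizes and confidence intervals. The mutant stays in the panel, described simply as failing to rescue. Provided those two comparisons hold up, I'll approve the conclusion as written.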